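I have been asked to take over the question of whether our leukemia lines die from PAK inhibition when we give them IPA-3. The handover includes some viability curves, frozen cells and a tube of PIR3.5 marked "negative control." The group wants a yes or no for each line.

I need to test that label first. PIR3.5 can apparently kill some lines far better than IPA-3 does, though evidence is sparse. Every line gets vehicle and both compounds at 5, 10 and 20 μM, with our density and timing fixed. Wherever PIR3.5 kills, I'll record it, subtract nothing and leave the mechanism to knockdown and an unrelated inhibitor.

Could the survivors just contain less drug? Line and density both affect accumulation. I'll run unstained cells through the cytometer at one hour (405 nm excitation, 450 nm emission) and compare (treated mean − untreated mean) / diameter³.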